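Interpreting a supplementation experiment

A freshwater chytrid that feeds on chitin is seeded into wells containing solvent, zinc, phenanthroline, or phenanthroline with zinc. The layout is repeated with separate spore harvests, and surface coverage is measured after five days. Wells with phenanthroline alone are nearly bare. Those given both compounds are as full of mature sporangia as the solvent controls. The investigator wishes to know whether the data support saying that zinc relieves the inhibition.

Most investigators would begin by comparing day 5 coverage between the combined and chelator-only wells, and that is the right analysis here. Take the difference in area fraction, and test it using a beta mixed model with zinc, chelator and their interaction, treating harvest as a random effect. Present the solvent and zinc controls alongside it, and adjust for multiplicity if several contrasts are tested.

Such an endpoint can mislead when the metal-treated spores also fail to grow. Living but inactive spores occupy scarcely more space than dead ones, so protection may become visible only after both groups spend about four days in plain medium. In the present case, the combined wells already contain mature sporangia at control levels. The benefit is in plain view, and extending the experiment is unnecessary to establish it.

The appropriate conclusion, provided the difference holds across harvests, is that zinc supports growth in the presence of phenanthroline. This makes no claim that the unsupplemented spores died. Nor does it implicate a particular enzyme, since zinc could act merely by binding the chelator in solution.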